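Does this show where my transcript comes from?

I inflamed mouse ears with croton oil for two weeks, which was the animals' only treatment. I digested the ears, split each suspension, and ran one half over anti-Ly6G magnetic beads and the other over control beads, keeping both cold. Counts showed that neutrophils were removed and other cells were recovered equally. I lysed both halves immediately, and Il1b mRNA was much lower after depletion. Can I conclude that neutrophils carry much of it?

**Best answer:** Depleting neutrophils in a living mouse can also raise its monocyte numbers, as can happen with repeated murinized anti-Ly6G injections. Such experiments need absolute monocyte counts and, if those rise, a second regimen verified to keep them steady.

Your antibody first met the cells after harvest, however. A cold suspension that is lysed straight away cannot recruit monocytes from blood or marrow, so checking removal and recovery is enough. Compare the paired halves as usual. The drop supports neutrophils carrying much of the Il1b mRNA in your suspensions.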